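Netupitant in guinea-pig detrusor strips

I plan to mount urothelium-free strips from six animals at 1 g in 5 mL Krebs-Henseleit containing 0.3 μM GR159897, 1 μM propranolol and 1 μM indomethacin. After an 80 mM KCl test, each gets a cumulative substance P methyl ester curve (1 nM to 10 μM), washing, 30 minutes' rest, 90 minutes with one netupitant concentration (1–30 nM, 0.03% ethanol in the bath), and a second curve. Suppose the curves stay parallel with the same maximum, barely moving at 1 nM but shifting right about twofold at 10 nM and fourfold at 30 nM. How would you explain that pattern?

Parallel shifts with an unchanged maximum suggest competitive antagonism at NK1 receptors. Since the concentration ratio equals 1 + [antagonist]/KB, both the twofold and fourfold shifts give a KB near 10 nM, which predicts only a 1.1-fold shift at 1 nM.

Desensitisation, time in the bath or ethanol could also move a second curve. However, every strip has the same first agonist exposure, timing and 0.03% ethanol, so those effects would also appear at 1 nM. Those curves barely move, leaving little room for such drift, and shared conditions cannot explain a shift that grows with netupitant concentration.

The pattern therefore reflects surmountable, apparently competitive NK1 blockade, with a pKB of about 8.0.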